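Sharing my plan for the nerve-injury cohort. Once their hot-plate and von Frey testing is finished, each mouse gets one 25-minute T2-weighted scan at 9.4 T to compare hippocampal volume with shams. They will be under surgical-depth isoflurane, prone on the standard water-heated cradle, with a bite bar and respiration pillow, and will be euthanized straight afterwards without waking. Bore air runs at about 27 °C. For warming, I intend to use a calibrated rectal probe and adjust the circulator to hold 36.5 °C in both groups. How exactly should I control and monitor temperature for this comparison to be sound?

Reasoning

The endpoint is anatomical volume, so I am asking how heat delivered by the cradle could change a hippocampal boundary or treat the groups differently. Anaesthetised mice lose heat quickly, even in 27 °C air, but adjusting the circulator against a calibrated rectal reading addresses that directly.

The heat enters through the belly and leaves partly through the head, so the brain may run somewhat cooler than the rectum. That would matter for diffusion, perfusion or functional measurements. Here it should cause only small changes in relaxation and contrast, shared by both groups, with little effect on segmented volume over 25 minutes.

Some heat also goes into skin pressed against the cradle, and a nerve-injured paw may have altered circulation. Local warming or repeated anaesthesia could affect later sensory testing, but testing is already finished and the mice never wake. There is no subsequent behaviour to contaminate. If injured animals regulate temperature differently, individual adjustment compensates for it. Radiofrequency heating should be modest with a routine sequence, and any effect on core temperature will appear on the probe.

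I find no reason to change the plan, and I am confident that ordinary control is sufficient. I would prewarm the cradle, insert the lubricated, MR-compatible probe to a consistent depth of about 1.5 to 2 cm, and tape it to the tail. I would start scanning once the reading has settled for a few minutes at 36.5 °C, then hold it within about half a degree using small circulator adjustments, since water responds slowly. Logging temperature and respiration throughout, with the same anaesthetic protocol for both groups, completes the usual procedure. Go ahead as planned.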